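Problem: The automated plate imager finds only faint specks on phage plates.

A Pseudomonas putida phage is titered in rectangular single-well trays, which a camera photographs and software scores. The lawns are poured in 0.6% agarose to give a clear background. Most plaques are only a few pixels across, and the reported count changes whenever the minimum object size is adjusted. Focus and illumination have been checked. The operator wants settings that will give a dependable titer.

Likely cause: The top layer is keeping the plaques small. At the same low percentage, agarose can give plaques half as wide as ordinary agar does, or smaller, along with lower counts. Conventional concentrations of 0.5–0.75% can also depress the titer severalfold, even with agar. No software setting can recover a plaque that never became visible.

Remedy:

1. Remake the overlay with 3 g of ordinary bacteriological agar per liter of broth (0.3%), over a 1.5% agar base. Prepare 0.2% and 0.5% versions too. If the phage genome exceeds 200 kb, include roughly 0.15% agarose, which can suit jumbo phages.
2. Plate one dilution series in every overlay, in duplicate, on three independent occasions. Hold host density, incubation and overlay volume constant.
3. Leave the trays level for 30 minutes at about 20 °C, or longer for 0.2%. Incubate them lid-up if the layer might slide.
4. Image them beside a ruler, measure isolated plaques, and check the software's counts by eye.
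5. Calculate PFU/mL as plaques divided by the product of milliliters plated and dilution.
6. Compare log titers and find where softer gel stops adding plaques. This is the decisive check, because a sharp image can still give a low count.
7. On that plateau, take the softest overlay that sets reliably and keeps plaques separate. This will usually be 0.3%. If the camera needs larger objects, try 0.2% with fewer plaques per tray.
8. Fix the recipe, and only then set the size threshold. Earlier titers and diameters will not be directly comparable.

Limits: Stronger gels probably hinder phage movement, but that explanation is inferred. The evidence on effect size is narrow, and layer depth may matter, so run the check in your own trays. A plateau marks the best recovery under your conditions without proving that every infectious particle was counted.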